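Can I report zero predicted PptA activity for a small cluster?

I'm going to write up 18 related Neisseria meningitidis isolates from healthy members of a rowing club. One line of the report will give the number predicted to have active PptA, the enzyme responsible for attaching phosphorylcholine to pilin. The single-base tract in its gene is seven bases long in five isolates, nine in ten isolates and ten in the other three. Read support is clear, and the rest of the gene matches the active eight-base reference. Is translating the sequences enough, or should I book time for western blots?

Translating them is enough, and your answer is zero out of 18. Here is how to set it out so that a reader can follow the calls.

First, compare each tract with the eight-base reference. Seven is one base short, nine is one base over, and ten is two bases over.

Second, ask whether any of those differences is a multiple of three. None is, so all three lengths shift the reading frame. As the rest of the gene matches the reference, there is no second insertion or deletion to bring it back.

Third, score all three lengths OFF. That is the correct call for seven, nine and ten in meningococcal PptA.

Finally, give the counts by length and state that none of the 18 isolates, as sequenced, is predicted to have active enzyme.

You may be thinking of the situation in which translation gives too generous an answer. In this species, an eleven-base tract keeps pptA in frame and yet yields no detectable phosphorylcholine on pilin, whereas the eight-base form modifies it. A script that labels every intact frame ON consequently reports too many active isolates when eleven is present. Blots become useful when a conclusion hangs on other in-frame lengths, such as five or fourteen, whose activity has yet to be established.

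That error can only affect an isolate whose frame is intact, because it consists of wrongly promoting such an isolate to ON. Your cluster has no intact frames at all. There is no doubtful ON call for a blot to examine, and the eleven-base exception gives you no reason to distrust a frameshift.

Skip the booking and put zero of 18 in the report, with the tract lengths beside it.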